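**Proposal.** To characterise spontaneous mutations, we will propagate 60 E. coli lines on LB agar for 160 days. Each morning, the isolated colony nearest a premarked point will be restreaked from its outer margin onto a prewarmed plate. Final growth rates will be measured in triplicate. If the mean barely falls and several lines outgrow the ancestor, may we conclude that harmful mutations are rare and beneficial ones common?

**Review.** Randomisation here stops at the choice of colony, after which cells qualify by where they sit. When the chance of being collected is tied to the trait under study, the result partly describes the collection method. In sperm cytometry, excluding clumps can make a sample look less viable, because the live swimmers are the ones that stick together.

In this proposal the excluded cells are those of the interior, and the error runs towards vigour. Margin-picked lines grow faster than whole-colony lines, while centre-picked lines grow slowest and tolerate stress better than those from the margin. The expanding front probably favours speed, and the depleted core endurance. Your hypothetical result would thus give too cheerful a picture of new mutations.

Please treat the picking site as a selective pressure and remove it. Harvest each chosen colony in its entirety at a fixed age, disperse it completely in 1 mL of sterile phosphate-buffered saline, and plate promptly from the mixture. Faster mutants will still gain while colonies grow, so count viable cells in these suspensions periodically and simulate growth to that size before estimating the beneficial fraction.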